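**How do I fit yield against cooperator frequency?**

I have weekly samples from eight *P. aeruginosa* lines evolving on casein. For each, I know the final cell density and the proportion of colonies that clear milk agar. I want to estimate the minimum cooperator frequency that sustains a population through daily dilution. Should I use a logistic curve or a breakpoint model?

**Best answer:** A colony clears milk mainly by secreting LasB, whereas yield on casein also depends on the secreted aminopeptidase PaAP. Mutants in rpoS supply the first and freeload on the second. They can approach a quarter of a population, so either model could overestimate your threshold. Correct the predictor first.

Revive isolates from each week and test them at 37°C on M9 agar without ammonium, supplemented with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate. Little or no growth at 24 hours suggests RpoS loss. Also check LasR by 48-hour growth on 0.1% adenosine as sole carbon source. Run wild-type, rpoS and lasR references throughout. Then use:

Cooperator frequency = isolates positive on all three media / isolates tested.

Track those failing only adenosine separately. Avoid a constant correction factor, because the hidden fraction varies with line and time.

Support for this screen is limited to PAO1 in one laboratory, so verify both positives and negatives by sequencing, solo growth on casein and competition from rarity. Then fit both curves and compare their residuals.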